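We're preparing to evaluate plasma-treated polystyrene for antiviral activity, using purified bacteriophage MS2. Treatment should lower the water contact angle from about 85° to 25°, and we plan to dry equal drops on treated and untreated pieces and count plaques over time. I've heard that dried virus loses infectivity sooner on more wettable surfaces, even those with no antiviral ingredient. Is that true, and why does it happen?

Yes, on coated glass it is. In cool, humid air, equal drops lose infectivity some five to ten times sooner at 20° than at 60°. Part of the reason is probably that a wider drop leaves the virus more sparsely distributed. On plain glass, purified influenza virus and feline calicivirus persist according to their amount per area. That relationship yields only about twofold between those angles, however, and the remainder could come from faster drying, the coating itself or less complete recovery.

With a phage, a plastic and an angle as high as 85°, treat the effect as something to anticipate and verify. Measure footprints from scaled photographs, record drying times, and state plaque-forming units per wetted area. Run your equal drops alongside a second set prepared at concentration = target density × footprint / drop volume, and assay both just after drying to compare recovery.

Any narrowing in the second set suggests a share for spreading. A difference left at equal recovery reflects drying or the treated plastic. Run both sets before calling the treatment antiviral.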